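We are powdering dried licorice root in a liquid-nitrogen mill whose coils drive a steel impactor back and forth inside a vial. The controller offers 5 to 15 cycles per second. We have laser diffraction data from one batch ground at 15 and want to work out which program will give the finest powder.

Breakage depends on the number of blows and the effect of each. The number is proportional to rate × time, which suggests maximum speed. However, each stroke has only 1/(2 × rate) seconds, so faster reversal may cut it short. This mechanism is untested, but it implies that an intermediate rate can win and that extra weak blows achieve little. Maximum speed can indeed leave particles twice as large, despite longer grinding. Therefore, compare 8, 10, 12 and 15 per second at fixed load and duration, select the finest result, and only then adjust time.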